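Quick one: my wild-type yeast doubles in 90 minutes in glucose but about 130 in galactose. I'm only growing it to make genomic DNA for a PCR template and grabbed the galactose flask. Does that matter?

No, that doesn't matter. The carbon source doesn't change the DNA sequence, so the template will work just as well, and slowing from 90 to about 130 minutes is normal on galactose.

Just harvest by density instead of by the clock. Growth that takes six hours in glucose will take closer to nine, and an overnight culture will usually give you plenty. Spin down about 1.5 mL, or two to three times that if it still looks thin, and do your usual prep.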